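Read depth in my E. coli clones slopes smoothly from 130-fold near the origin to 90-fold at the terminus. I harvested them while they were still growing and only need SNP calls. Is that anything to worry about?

No, that's the normal pattern for growing E. coli, and your data are fine for SNP calling. Replication starts at the origin and runs in both directions towards the terminus, so cells caught partway through carry more copies of the DNA near the origin. Your ratio of about 1.4 is unremarkable, and fast growth in rich medium can give 2 or more.

What matters is the depth at the low point, and 90-fold is comfortably above the 30 to 50-fold usually wanted for a haploid clone. A true SNP should appear in nearly every read wherever it lies, so there's no need to correct the slope or resequence.

Go ahead with breseq in its default consensus mode, or with Snippy. If you use a general caller such as bcftools, set the ploidy to 1. Reasonable filters are at least 10 reads, support on both strands and a variant frequency of at least 90%. Keep any maximum depth filter generous, around 250 to 300-fold, so it doesn't discard good calls near the origin. Run the parent through the same pipeline if you have it, so you can subtract its existing differences from the reference.

While you have the coverage plots open, glance over them for sharp steps or gaps, which can reveal duplications or deletions that a SNP caller would miss. If you later want flatter coverage for copy number work, extract DNA from a stationary overnight culture, where most cells have finished replicating.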